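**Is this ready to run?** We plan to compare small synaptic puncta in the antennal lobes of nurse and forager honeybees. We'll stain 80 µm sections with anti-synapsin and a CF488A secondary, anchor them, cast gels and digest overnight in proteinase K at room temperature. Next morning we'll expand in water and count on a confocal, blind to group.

**Best answer:** Your labelling all comes before a harsh step, as though nothing could be detected afresh after it. But detection often needs only a small, firmly held remnant. In splicing experiments, a detergent expected to strip indirectly bound proteins from RNA spares one complex, because it is locked around the strand.

Your gel likewise holds on to protein fragments, which may include epitopes or pieces of primary antibody. Leave them unused and you depend on fluorescence depleted by processing, then diluted about 36-fold at 3.3-fold expansion. You could undercount faint puncta in both groups.

Staining again after digestion can substantially brighten honeybee sections, although the evidence is qualitative, so add at least four days. Wash out the protease with PBS and repeat anti-synapsin at 1:50 for two days at 4 °C. Wash, then repeat the secondary at 1:250 for two days at 4 °C. Treat nurses and foragers identically, include a gel never exposed to primary, and wash and expand only after this second round.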